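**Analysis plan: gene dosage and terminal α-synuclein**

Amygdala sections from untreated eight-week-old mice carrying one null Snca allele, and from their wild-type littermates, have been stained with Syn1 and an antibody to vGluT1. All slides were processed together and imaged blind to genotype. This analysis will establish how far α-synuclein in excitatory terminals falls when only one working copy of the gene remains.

Reduced Syn1 staining needs checking against a C-terminal antibody in tissue where aggregation could hide residues 91–99. These young, untreated mice simply lack one gene copy and have no source of aggregates, so we will read Syn1 directly as a measure of protein level.

Terminals will be identified by vGluT1 only. Their Syn1 intensities, less background, will be averaged to give a single value for each mouse. We will report 100 × (1 − heterozygote mean / wild-type mean), with a confidence interval, as the percentage decrease in terminal α-synuclein.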